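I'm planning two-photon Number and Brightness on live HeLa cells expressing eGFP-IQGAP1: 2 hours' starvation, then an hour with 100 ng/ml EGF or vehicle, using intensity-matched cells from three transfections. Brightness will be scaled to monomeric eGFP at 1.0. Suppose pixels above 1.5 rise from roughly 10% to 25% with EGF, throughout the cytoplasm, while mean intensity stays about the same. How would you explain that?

Number and Brightness was established on fluorophores moving independently through a stationary sample. It assumes that molecules stay put during a pixel dwell, exchange between frames, and supply the fluctuations beyond detector noise. Cytoplasmic IQGAP1 broadly meets these conditions. An immobile, actin-bound fraction would lower apparent brightness, although its release could raise the value somewhat.

The stationary sample is the weaker assumption, because EGF causes ruffling and shape changes that add variance. These effects concentrate at edges and moving structures, however, and the strongest ruffling usually comes well before an hour. To explain this result, motion would have to affect an extra 15% of pixels across the cytoplasm, which is less likely with ordinary detrending and rejection of drifting cells.

EGF might also seem able to cluster the tag itself. However, eGFP self-associates only weakly, at roughly 100 micromolar, far above concentrations suitable for this method, and EGF offers no evident way to strengthen that interaction. Matched intensities also make a difference in concentration or shot noise an unlikely explanation.

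The likeliest reading is that EGF shifts some IQGAP1 into complexes containing more than one tagged copy, through self-association or assembly on shared partners. The same fluorescence is carried by fewer, brighter particles, so mean intensity stays constant while brightness rises. The 25% describes pixels above a threshold and is not the fraction of protein oligomerized. Exact stoichiometry remains open, because each pixel averages a mixture and untagged endogenous IQGAP1 dilutes the label.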